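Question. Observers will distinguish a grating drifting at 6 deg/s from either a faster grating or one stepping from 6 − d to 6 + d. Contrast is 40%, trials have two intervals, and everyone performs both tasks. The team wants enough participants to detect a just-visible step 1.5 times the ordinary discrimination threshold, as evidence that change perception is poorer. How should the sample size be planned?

Model answer. Differences in overall ability between people matter little here, because each is their own control.

However, the target effect compares a span across a reference with a distance from it. When either end of a span identifies the correct choice, quoting its whole width overstates the difference needed, so equal ability no longer predicts a ratio of 1.

Here the final speeds differ by only d, although the step is 2d. With unchanged sensitivity, comparing final speeds gives a step twice the ordinary threshold, and comparing within-interval changes gives about 1.4 times. The team would be recruiting to detect a "deficit" that equally sensitive observers produce.

The power calculation must therefore use the between-interval threshold, (end speed − 6)/6, set against the ordinary Δ/6, where Δ is test speed minus 6. Read both at the same accuracy. Estimate the variability of individual d/Δ ratios from a pilot, choose the smallest excess over 1 worth finding, and recruit enough observers to give, say, a 90% chance that the confidence interval lies above 1 if that excess exists.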